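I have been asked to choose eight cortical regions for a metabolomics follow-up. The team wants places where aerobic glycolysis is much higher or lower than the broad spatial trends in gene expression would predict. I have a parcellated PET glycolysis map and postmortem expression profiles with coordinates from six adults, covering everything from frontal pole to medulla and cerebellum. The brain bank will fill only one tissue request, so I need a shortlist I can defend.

These profiles come from pieces of an organ that developed along a few long axes, and cortical trends may be segments of those axes. Cortex alone offers little expression contrast for finding them. If I trim to cortex first, my outliers could simply mark poorly estimated trends.

So every structure stays in the fit. I will correct donor effects across all structures together, then run partial least squares of centered expression X against standardized (|x|, y, z). Cross-validation will set the component count, probably near three. The scores are T = XR, with R the fitted rotation.

Only then will I take the cortical scores, interpolate them onto the surface and average them in the PET parcels. I will regress glycolysis on all the scores jointly and rank parcels by absolute residual, favoring those that stay extreme as each donor is dropped.

Support for the whole-brain advantage is still narrow. Before ordering tissue, I will compare R² and shortlists against a cortex-only fit and a model using coordinates alone.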